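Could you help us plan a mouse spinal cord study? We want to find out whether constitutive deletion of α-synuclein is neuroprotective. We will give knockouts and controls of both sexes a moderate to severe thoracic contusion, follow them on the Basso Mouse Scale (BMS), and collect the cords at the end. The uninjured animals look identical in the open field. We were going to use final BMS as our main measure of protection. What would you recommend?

Locomotor scores arise when descending signals activate whatever stepping circuitry the injury has left. Dopamine is one of those signals, and its release is altered in your knockouts. They compensate while intact, but contusion probably exposes the weakness. They may end up around two BMS points behind despite retaining more axons, so your main measure could reverse the answer. Shams and activity monitoring would not warn you.

The key addition is to score each mouse just before and after a direct dopamine receptor agonist, which works independently of release.

1. Take drug-free scores preoperatively, on days 1 and 3, and weekly from day 7. Plot recovery from these alone.
2. Randomize each genotype to drug or vehicle. After scoring on days 7 and 14, give vehicle or the D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally. If you depart from a 75 kdyn contusion, pilot 0.1 to 2 mg/kg first.
3. Wait 15 minutes and rescore with the same blinded observers. Record plantar stepping, meaning BMS of 4 or more, because a small gain can cross that threshold.
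4. Check for general stimulation by timing movement for 10 minutes on and off drug.
5. Calculate post-injection minus pre-injection BMS for each animal, and test the genotype-by-treatment interaction.

If only knockouts improve, briefly and without moving more, their circuits probably survive but are underdriven. If both genotypes improve equally, suspect nonspecific facilitation. If neither does, you cannot yet distinguish structural damage from inadequate dosing or another transmitter deficit.

Make histology your measure of protection. Count axons and neurons to about 600 µm from the epicentre, even if spared white matter area matches, and analyse by sex.

This approach rests on sparse evidence, and a response does not prove that dopamine is low. Controls with similarly poor scores would help you check whether starting level explains it. To assess treatment potential, follow up with temporary suppression after injury.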